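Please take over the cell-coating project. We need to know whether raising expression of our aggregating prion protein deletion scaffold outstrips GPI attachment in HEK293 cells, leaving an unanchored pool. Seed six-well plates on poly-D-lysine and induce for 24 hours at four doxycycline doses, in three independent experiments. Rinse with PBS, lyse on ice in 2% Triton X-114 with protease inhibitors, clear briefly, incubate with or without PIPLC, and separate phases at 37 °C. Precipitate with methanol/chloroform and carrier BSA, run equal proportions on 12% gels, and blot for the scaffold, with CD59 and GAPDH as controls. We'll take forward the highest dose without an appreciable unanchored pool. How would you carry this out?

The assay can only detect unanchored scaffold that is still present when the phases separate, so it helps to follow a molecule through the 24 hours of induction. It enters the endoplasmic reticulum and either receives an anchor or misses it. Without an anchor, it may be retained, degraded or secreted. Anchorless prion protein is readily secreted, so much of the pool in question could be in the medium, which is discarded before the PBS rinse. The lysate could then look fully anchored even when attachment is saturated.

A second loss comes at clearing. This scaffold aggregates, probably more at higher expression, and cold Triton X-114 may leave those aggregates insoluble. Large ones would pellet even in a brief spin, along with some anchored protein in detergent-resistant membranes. Blotting the medium and pellet covers both losses.

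What about smaller aggregates that stay in the lysate? They enter the detergent phase only if their lipids are exposed. If clumping buries the anchors, anchored scaffold could remain aqueous, increasingly so at higher doses, and we would wrongly conclude that attachment was saturated. PIPLC cannot shift what is already aqueous, and CD59 would behave normally. Aggregates therefore need dissolving before the first separation, with the denaturant removed before it can inhibit the enzyme.

Alongside those extra blots, I would denature lysate in 3 M guanidine, dilute and phase-separate it, keeping the aqueous phase. I would then dilute the detergent phase to about 0.04 M guanidine and digest, checking that CD59 shifts. Take forward the highest dose at which denatured scaffold is mostly detergent-bound and released by PIPLC, with little in the other fractions.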